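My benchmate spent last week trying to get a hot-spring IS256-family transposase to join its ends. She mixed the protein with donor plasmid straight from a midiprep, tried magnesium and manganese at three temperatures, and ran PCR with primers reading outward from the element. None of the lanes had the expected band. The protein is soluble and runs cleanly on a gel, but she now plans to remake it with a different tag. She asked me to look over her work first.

Cut the donor once in its backbone before adding the transposase, keeping both ends and their flanks whole, and repeat the assay with the existing protein. Every tube so far contained supercoiled plasmid, so all the blanks could share one cause. An active copy-out/paste-in enzyme can yield no detectable Figure-eight junctions on that substrate, even if it prefers supercoiled DNA as an integration target. Digesting last week's samples will not help if joining never occurred.

Run equal supercoiled donor as a comparison, and linearize it after stopping to limit PCR bias. Add one-ended linear donor and no-protein controls, and keep the enzyme below one micromolar. Look for a band equal to the two primer-to-end distances plus a few base pairs, then sequence a few dozen clones to confirm it.

Support for this effect comes from only one enzyme and donor, so the paired reactions are her real test. If both stay blank, she should try integrating precleaved ends into supercoiled plasmid before deciding that the protein needs remaking.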